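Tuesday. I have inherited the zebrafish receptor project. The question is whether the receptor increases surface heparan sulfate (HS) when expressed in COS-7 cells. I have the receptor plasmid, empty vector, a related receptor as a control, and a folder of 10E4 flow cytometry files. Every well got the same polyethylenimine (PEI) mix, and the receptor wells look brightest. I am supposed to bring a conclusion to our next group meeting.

A quick bar chart could show a gain where there was only a smaller loss. PEI promotes internalization of HS proteoglycans, and if our receptor resists that, it will beat both controls despite identical dosing.

So I need cells that never saw reagent, and a delivery route that leaves HS alone. I'll run all three plasmids with Lipofectamine and with PEI, keep untreated wells, and lift everything together without trypsin. First I'll check whether lipid plus empty vector matches untreated cells. If it doesn't, I'll try electroporation. I also need similar surface receptor levels across reagents, measured with an antibody that doesn't bind HS.

From background-subtracted medians I'll take R = receptor / empty vector, then log(R with PEI) − log(R with lipid), with a confidence interval over separate transfections.

I'll believe resting HS rises if both reagents give an increase that passes untreated cells. A PEI-only climb toward untreated gets labeled PEI-dependent. The precedent for protection is slim, so these wells will have to tell me whether it happens here.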